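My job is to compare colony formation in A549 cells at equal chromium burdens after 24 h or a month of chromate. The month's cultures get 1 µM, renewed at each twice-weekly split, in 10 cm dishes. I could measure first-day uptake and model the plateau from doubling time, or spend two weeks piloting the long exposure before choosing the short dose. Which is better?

Modelling assumes that earlier doses leave later ones just as effective, and repeated challenges often lose force. Flies given weak shocks first can apparently withstand a voltage that would otherwise trigger seizures.

My successive feeds are a history too, whatever the mechanism. With daily doubling, the model predicts twice the first-day burden. If that's too high, I'll overdose the short arm and misread its lost colonies as special sensitivity to sudden exposure.

And it probably is too high. On limited evidence, passaged A549 cells can hold only about a third of their 24 h chromium despite redosing and slower growth, for reasons unknown. I'll take the pilot, confirm a plateau with weekly measurements, then interpolate the acute dose from a 0.1–1 µM series around 0.35 µM, harvested at matching density.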